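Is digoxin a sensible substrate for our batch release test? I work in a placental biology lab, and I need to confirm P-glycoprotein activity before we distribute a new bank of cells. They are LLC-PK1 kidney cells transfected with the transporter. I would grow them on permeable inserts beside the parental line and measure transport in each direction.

Yes, it is. The trouble with digoxin arises at the placenta of late-pregnant FVB mice, where its fetal-to-maternal ratio changes very little when P-glycoprotein is removed. Your barrier is a transfected LLC-PK1 monolayer, and digoxin reports the pump's activity well in those cells.

Calculate the efflux ratio as basolateral-to-apical permeability divided by apical-to-basolateral permeability. A ratio clearly above the parental line's shows that the introduced transporter is active. Run the digoxin test as you describe, and release the bank by your normal criteria.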